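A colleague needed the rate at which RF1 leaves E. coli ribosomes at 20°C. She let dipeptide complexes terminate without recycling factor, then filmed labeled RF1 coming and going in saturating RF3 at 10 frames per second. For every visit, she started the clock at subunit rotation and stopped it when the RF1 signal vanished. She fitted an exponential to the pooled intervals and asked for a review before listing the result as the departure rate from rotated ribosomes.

The thing to check with repeat visits is whether they are being used to estimate the wait before rotation in a real termination. A ribosome releasing its peptide goes through a slow activation, around 30 s at 20°C for such a short product, regardless of RF3. Returning RF1 finds that step already done. An estimate of the full wait built from repeat visits can therefore be tenfold low, even with peptide release added.

Her clock starts at rotation, when activation is over. First and later bindings have similar departure rates from that point, so repeat visits suit her question and the ordinary exponential fit is right.

She should finish as usual. Fit the surviving fraction to exp(−k·t), allow for events too brief for the camera to resolve, and subtract the RF1 dye's bleaching rate from k if it is appreciable. A rate near 0.8 to 1 per second would be typical, and her frame rate resolves that comfortably. The result can go into the table under the label she proposed, with no added delay and no new experiment.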